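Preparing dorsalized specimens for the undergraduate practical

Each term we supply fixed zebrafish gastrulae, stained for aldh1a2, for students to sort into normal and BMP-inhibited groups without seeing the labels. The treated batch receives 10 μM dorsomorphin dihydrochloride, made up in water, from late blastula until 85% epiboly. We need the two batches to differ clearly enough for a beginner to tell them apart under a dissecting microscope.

1. Remove chorions before dosing, because embryos treated inside them reportedly dorsalize much less and may resemble controls. Use 0.5 mg/mL pronase on both batches at about 3 hours.
2. When the first chorions collapse, wash three times in E3 to stop digestion.
3. Dose at sphere to dome in agarose-coated dishes, since naked embryos tear on plastic.
4. Confirm moderate dorsalization before class. The first time, treat some intact siblings for comparison, because step 1 rests on a single laboratory's unquantified report.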